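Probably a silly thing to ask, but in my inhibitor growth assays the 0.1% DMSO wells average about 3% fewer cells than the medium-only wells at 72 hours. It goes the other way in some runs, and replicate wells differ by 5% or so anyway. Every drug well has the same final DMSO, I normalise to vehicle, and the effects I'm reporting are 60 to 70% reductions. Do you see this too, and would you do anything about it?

I wouldn't change anything. A 3% difference that reverses between runs and is smaller than your well-to-well spread is ordinary assay noise, and most cell lines tolerate 0.1% DMSO well over 72 hours.

Even if there is a small real solvent effect, your design already accounts for it, because every drug well contains the same DMSO and you normalise to vehicle. For scale, if vehicle wells read 97 against 100 for medium alone, and drug wells read 34, the reduction is 65% against vehicle and 66% against medium. Your conclusion is the same either way.

Keep the medium-only wells if you have room, since they are a cheap check on the solvent. I would only look again if one of these happened:

- The vehicle wells start running consistently lower, by around 10% or more. Check the dilution and try a fresh bottle of DMSO first.

- You move to primary or stem cells, much longer exposures or a higher solvent concentration. A single DMSO titration from about 0.05 to 0.5% will show what those cells tolerate.

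For the write-up, state that all treated and vehicle wells contained 0.1% DMSO and that results are expressed relative to vehicle. You can report your 60 to 70% reductions as they stand.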